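If you studied endosomes, you would assume that cells exporting cargo normally had an intact recycling system. But fluorescent probes for the lipid PI3P also tie it up, scattering the central recycling compartment while export carries on. Even dim cells are affected. A marker can occupy the very thing a cell needs.

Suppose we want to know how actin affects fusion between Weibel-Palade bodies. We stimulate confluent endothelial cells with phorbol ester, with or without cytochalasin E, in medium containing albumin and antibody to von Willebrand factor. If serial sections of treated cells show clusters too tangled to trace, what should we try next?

Before reaching for a better microscope, notice that we have labelled a structure while it was operating. Such labels can build the picture they show. Our antibody holds cargo much as that probe holds lipid, and we risk blaming the resulting clusters on actin alone.

Here, though, it takes two. Cytochalasin leaves fused granules open for minutes, but they stay separate. Add antibody, which does little alone, and cumulative fusion climbs about fivefold, probably because retained cargo stalls clathrin-mediated retrieval.

So next, run drug and vehicle both with and without antibody. Mark external cargo after fixation, using antibody and gold without permeabilisation. Score granule contacts, and expect both antibody-free arms to sit near one in ten.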